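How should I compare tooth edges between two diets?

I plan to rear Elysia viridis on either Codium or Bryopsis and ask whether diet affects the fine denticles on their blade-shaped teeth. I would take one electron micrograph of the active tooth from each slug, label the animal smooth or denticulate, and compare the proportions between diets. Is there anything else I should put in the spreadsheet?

Best answer: Give each tooth its own row, with its position and the slug it came from. In Elysia aowthai, smooth and finely denticulate edges can occur in the same radula. An older tooth can even have denticles when the active one looks smooth, though very little material supports that particular pattern. Nobody knows the cause, and it isn't established whether other species or diets give such mixtures, so check both of your groups. If yours do, one picture per slug could put denticle-making animals in the smooth category.

Take a scanning electron overview of each radula and locate teeth relative to the active one. Compare its edge with those in the descending limb. If they all look smooth, continue through every clean, intact edge visible in both the ascending and descending limbs, and note how many you inspected. Where you find both states, photograph both and report their positions.

Then compare the diets using three categories: denticulate, mixed, and smooth on all inspectable edges. Keep the slug as your unit of replication.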